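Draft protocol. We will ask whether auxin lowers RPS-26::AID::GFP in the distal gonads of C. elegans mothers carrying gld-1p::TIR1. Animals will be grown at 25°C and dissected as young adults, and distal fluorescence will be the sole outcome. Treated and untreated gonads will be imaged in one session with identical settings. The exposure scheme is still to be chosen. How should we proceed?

Comments. Differences in illumination are a common concern, but the shared session and settings address them.

This resembles maternal depletion experiments, in which a tool acting early may leave no mark on a later stage. Indeed, gld-1p fails to lower RPS-26 in hatchlings even at 1 mM auxin, for unknown reasons, and that job calls for sun-1p at 250 µM for 24 hours from L4.

To mislead you, though, that failure would have to touch your outcome. You score only the distal gonad, where this driver mainly acts. The offspring might well have normal levels, and your answer would be the same. Keep the strain and run an ordinary dose series.

1. Move L4 animals to 0, 250 or 1,000 µM auxin.
2. Dissect after 24 hours.
3. Compare background-subtracted distal fluorescence with the untreated group.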